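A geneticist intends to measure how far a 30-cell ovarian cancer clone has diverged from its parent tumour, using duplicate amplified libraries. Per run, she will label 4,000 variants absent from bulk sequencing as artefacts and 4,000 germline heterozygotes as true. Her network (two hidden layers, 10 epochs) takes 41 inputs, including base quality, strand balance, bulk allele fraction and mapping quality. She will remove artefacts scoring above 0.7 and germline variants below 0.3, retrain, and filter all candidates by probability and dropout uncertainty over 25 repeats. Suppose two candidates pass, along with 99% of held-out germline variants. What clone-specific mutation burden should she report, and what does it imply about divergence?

She should report no burden from this analysis. The two passing candidates do not show that the clone is close to its parent, because this filter would return almost nothing even for a highly diverged clone.

A real clone-specific mutation is absent from bulk sequencing, so it belongs to the class she labels as artefact. Such mislabelling can be tolerable. If real mutations are a minority of that class and resemble germline variants in the inputs, a small, briefly trained network will tend to score them highly despite their labels, and pruning will remove them from the artefact set.

Here, however, bulk allele fraction is an input. It is around 0.5 for germline heterozygotes, with some spread from copy number changes, and essentially zero for every labelled artefact. That one feature separates the training classes almost perfectly, and ten epochs are ample to learn it. The network need not memorise individual wrong labels, since the simple rule of rejecting anything absent from bulk fits them all. Real clone-specific mutations will score low however good their base quality or strand balance.

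The safeguards do not rescue them. They will rarely exceed 0.7, so they remain labelled as artefacts during retraining. The dropout repeats will mostly agree on rejecting them. The 99% germline pass rate is also uninformative, because those variants have exactly the bulk support that the sought mutations lack.

She should remove bulk allele fraction and any other input revealing presence in bulk, then retrain on evidence from the clone's reads, including agreement between the duplicate libraries. She should measure sensitivity using mutations spiked into the clone data alone and independently confirm a sample of calls. The count, corrected for false positives, sensitivity and callable genome size, would then estimate the burden. For now, the clone's divergence is unknown.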